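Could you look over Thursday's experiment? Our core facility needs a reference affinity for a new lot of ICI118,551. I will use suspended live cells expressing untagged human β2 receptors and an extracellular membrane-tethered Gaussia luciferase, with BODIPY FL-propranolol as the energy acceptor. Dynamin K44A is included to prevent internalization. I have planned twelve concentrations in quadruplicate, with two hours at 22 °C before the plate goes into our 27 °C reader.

Make one change before Thursday: **move the two-hour incubation onto ice.** At 22 °C, expect your dilute ICI118,551 wells to read higher than tracer alone, even with K44A present. The resulting hump undermines the IC50 and could make a good lot look suspect. This inverse agonist may draw additional receptors to the surface, which an endocytosis block would not prevent. That mechanism has not been tested, but chilling does restore the usual curve shape.

Here is how I would run it.

1. Use about 20 parts receptor plasmid to 1 part luciferase and 5 parts K44A. You need good receptor expression to see binding.
2. Dispense chilled cells in HEPES-buffered saline with 300 nM tracer and your twelve concentrations. Reserve wells for tracer alone, no tracer and saturating competitor.
3. Leave the plate on ice for 2 hours, and carry it to the instrument on ice.
4. Add native coelenterazine to 5 µM and measure straight away, with no wash. Your 27 °C reader is suitable if you are prompt.
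5. Take the 530/480 emission ratio, subtract the no-tracer value and express the result as a percentage of tracer alone. Keep your quadruplicates, because the entire tracer signal is only about 0.01–0.03 ratio units.
6. Inspect the dilute end before fitting. If it repeatedly exceeds 100%, retain those points, resist capping the plateau and check for optical interference in cells lacking transfected receptor.
7. Fit a steady decline with a one-site equation. Expect an IC50 of roughly 10 nM.
8. Determine the tracer Kd on ice and calculate Ki = IC50/(1 + 300 nM/Kd).

Leave a second plate on ice for longer to confirm that the IC50 has settled, since cold slows equilibration. Cold can also shift affinity, so put the incubation temperature on the lot record.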